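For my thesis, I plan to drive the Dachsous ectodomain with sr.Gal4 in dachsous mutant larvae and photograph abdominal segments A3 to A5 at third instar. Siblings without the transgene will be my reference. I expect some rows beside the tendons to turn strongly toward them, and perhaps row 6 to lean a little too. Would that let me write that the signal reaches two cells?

It would not, because weak shifts two cells out also occur in larvae without Fat, where the ectodomain has no partner to bind. They are likely nonspecific, and your sibling comparison cannot distinguish them from relay.

Add fat mutants carrying sr.Gal4, with and without the same construct, on a matched background. Code the slides, locate rows by cell outlines, and score each row per larva as anterior-pointing minus posterior-pointing denticles, divided by the total including sideways ones. Check that the rows touching tendons do not clearly repolarise in the fat mutants.

Next, find the change the transgene makes within each mutant. Try subtracting the fat mutant's change from the dachsous mutant's, with a confidence interval across larvae. That treats nonspecific effects as similar and additive in both, which is an assumption.

Relay becomes plausible if row 6 shows a clear excess in the direction row 5 turns, or row 0 does so with row 1. Without that evidence, write one cell as your best estimate.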